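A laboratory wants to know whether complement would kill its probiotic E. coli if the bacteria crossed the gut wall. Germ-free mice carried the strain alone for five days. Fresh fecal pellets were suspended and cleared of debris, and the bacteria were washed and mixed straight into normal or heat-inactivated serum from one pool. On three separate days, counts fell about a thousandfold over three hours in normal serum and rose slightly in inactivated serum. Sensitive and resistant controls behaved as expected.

**1. Divide each final count by its starting count. What does this show?**

The ratio F = CFU(3 h)/CFU(0) is about 0.001 in normal serum, which indicates killing. Complement's contribution is log₁₀(F in inactivated serum/F in normal serum), here a little over three logs.

**2. When can such killing give false reassurance, and does that apply here?**

It can mislead when the bacteria were grown only in rich broth. A strain that dies in serum after growth in LB may multiply there after growth in glucose minimal medium, which appears to be closer to the gut state. These bacteria, however, went from feces into serum without being cultured. No broth had a chance to alter them, so a minimal-medium stand-in is unnecessary.

**3. What should the laboratory report?**

It should accept the ordinary reading, that gut-derived cells of this strain are killed by complement in this serum. The report should give F for both sera on each day and state that the mice had no competing microbiota.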